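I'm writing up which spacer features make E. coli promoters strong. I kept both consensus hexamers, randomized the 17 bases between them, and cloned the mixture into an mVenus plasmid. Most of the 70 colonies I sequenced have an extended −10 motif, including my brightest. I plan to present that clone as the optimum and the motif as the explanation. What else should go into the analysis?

Compare colony yields against two control libraries, one with 15 bp spacers and one without hexamers. Replicate all three assemblies with matched DNA and cells, then calculate library colonies over control colonies. A clear deficit suggests that stronger promoters never became colonies, making your optimum only a lower bound. Reducing translation may not rescue them.

Sequence a few dozen clones from each control too. Chance puts your motif in about 6%, and the promoterless set reveals synthesis bias. An excess confined to your library may mean the motif aids survival by lowering output. Test that by fixing it in an otherwise random library.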